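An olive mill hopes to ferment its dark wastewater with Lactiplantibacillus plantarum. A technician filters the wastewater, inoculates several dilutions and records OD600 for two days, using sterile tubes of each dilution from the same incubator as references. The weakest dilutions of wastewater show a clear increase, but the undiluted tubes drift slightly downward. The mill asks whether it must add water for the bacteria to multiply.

Centrifuge a sample from each tube and subtract its supernatant OD from its whole-culture OD before answering the mill.

**1. Why are the sterile references insufficient?**

They cannot follow color changes that bacteria cause. In poplar hydrolysate, both ordinary and tolerant Clostridium thermocellum can remove enough color to push OD600 below zero. A level or sinking trace can thus conceal modest growth and need not indicate lysis.

**2. How is the corrected curve obtained?**

Start replicate tubes and sample them at inoculation and at intervals afterward. Read each mixed sample against water, spin it, and immediately read the clear liquid at the same dilution and path length. Plot the difference, and accept a rise larger than replicate variation as growth. Handle sterile tubes likewise to catch precipitates.

**3. Can the technician assume that the undiluted cultures grew?**

No. The poplar observation shows only what is possible in another system. He should compare culture and sterile supernatants to see whether this wastewater fades, and settle borderline cases with cell counts. Meanwhile, the need for dilution remains undecided.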